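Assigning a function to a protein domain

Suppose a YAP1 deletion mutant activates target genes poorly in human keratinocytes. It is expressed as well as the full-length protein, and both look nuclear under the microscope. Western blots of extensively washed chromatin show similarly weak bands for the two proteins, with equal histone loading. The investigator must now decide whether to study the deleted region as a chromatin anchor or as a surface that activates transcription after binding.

Equal bands support equal binding only if the preparation preserves what was bound. YAP1 attaches to DNA through other proteins and can escape during native extraction while histones remain. Two variants with different occupancy may thus be washed down to the same residue, sending the project toward the wrong mechanism.

Conventional fractionation, verified by immunofluorescence, remains suitable for comparing nucleus with cytoplasm. For stringent chromatin preparations, or when visibly nuclear YAP1 turns up soluble, intact cells are first treated with the cleavable crosslinker DSP.

Rinse a 10 cm dish to remove competing amines. Dilute DSP from DMSO to 1 mM in 6 mL PBS and apply immediately for 30 minutes at room temperature. Quench with 180 µL of 1 M Tris pH 8.0 for 15 minutes and wash three times with PBS.

Next, dissolve background protein in 400 µL of reductant-free buffer containing 6 M guanidine hydrochloride, 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS, RNase and protease inhibitors. Sediment at 15,000 × g for 10 minutes at 4°C. After five 400 µL PBS rinses, resuspend in PBS and centrifuge at 10,000 × g for 2 minutes.

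A mutant might merely aggregate, so test nuclease release. Briefly sonicate the pellet in 100 µL lysis buffer lacking guanidine. Incubate for 30 minutes at 37°C with 2 mM CaCl₂ and micrococcal nuclease, titrated on a DNA gel, then centrifuge at 20,000 × g for 30 minutes. Finally, sonicate both fractions briefly in LDS buffer with DTT and heat at 70°C for 10 minutes. Blot equal cell equivalents, reading H3 in the pellets, where histones remain.

Reduced release of the mutant favors an anchoring defect, whereas comparable release points toward a later step. The evidence for this technique is mainly qualitative, and laboratories see unexplained differences in washout. Verify it locally through a control lacking DSP, actin depletion and matched imaging.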